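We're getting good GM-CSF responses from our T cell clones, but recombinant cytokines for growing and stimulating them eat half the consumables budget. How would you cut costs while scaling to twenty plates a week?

I would titrate the cytokines and then buy in bulk. First total the spending by cytokine, since expansion usually consumes far more than the assay plates.

1. Find the lowest effective growth dose. Compare 20, 50 and 100 IU/ml IL2 with your current recipe on two or three clones over a full restimulation cycle, and test dropping any IL7 or IL15. Judge both yield and GM-CSF dose response, because maintenance cytokines change sensitivity.

2. Get quotes for six to twelve months of one lot. Research-grade, E. coli-derived IL2 is usually sufficient. Compare price per unit of activity, and freeze small aliquots with carrier protein.

3. Use fewer cells and smaller volumes. Twenty full 96-well plates need 96 million cells at 50,000 per well, but only 19 million at 10,000. Halving the assay volume also halves the stimulating cytokine, and 384-well plates save more if you have suitable dispensing.

4. Trim the stimulus. Use the lowest plateau dose for maximal responses, or around the EC80 for inhibition assays.

5. Expand large batches and freeze assay-ready vials, checking their response after overnight recovery. Add cytokines only to the medium needed that day.

I would skip homemade conditioned medium, which varies and may contain GM-CSF. Before scaling, run the old and cheaper protocols side by side twice.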